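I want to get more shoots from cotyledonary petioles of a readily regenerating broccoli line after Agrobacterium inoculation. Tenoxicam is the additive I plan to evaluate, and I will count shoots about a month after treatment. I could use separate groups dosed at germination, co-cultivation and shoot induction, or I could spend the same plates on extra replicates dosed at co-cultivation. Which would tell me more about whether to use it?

I'll take the separate stages. In Chinese cabbage L68 with GV3101 and no selection, 50 µM tenoxicam at germination gives about 40% more shoots, whereas that dose does nothing for shoot numbers during co-cultivation or shoot induction. If broccoli behaves similarly, extra replicates at co-cultivation would only make me more confident in a mistaken rejection.

I can't assume that broccoli will respond, since the compound helps some species and fails in others. So 50 µM is my starting dose, and each stage gets its own solvent control.

The germination group will have 4–5 days on tenoxicam and none afterwards. I'll split that group and its control between real and mock inoculation, with identical co-cultivation. A gain confined to inoculated tissue would point to protection from infection, while a similar gain in both would point to better regeneration generally.

After 25–30 days of shoot induction, I'll record total and transgenic shoots by explant. What I need is separate lines, so I'll adopt the treatment if it yields more independent transgenic shoots than its solvent control.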